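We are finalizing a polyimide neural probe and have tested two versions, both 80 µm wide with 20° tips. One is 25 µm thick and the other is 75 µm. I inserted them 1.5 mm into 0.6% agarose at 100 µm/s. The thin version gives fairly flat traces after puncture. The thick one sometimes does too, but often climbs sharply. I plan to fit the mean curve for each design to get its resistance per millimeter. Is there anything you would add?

Hold off on averaging, because your thick shank may alternate between two ways of breaking the gel, and the mean would describe neither. Straight cracks advance at roughly constant force. Branched conical cracks go with compression ahead of the tip and slopes that are steeper by tens of times or more. Your thicker design lies near the boundary.

1. Most importantly, record video of new insertions using DiI at 2 mg/mL in ethanol to reveal the cracks. Allow seconds for staining, and watch for switches partway down.
2. Fit each trial's slope before puncture, Ki, and afterward, Ke. A ratio Ke/Ki below about 0.3 suggests a straight crack. Higher values can mean cones or friction, so let the images decide.
3. Test friction by logging withdrawal or lubricating some shanks. Friction can account for most of the peak force. Image lubricated runs too, since their cracks may change.
4. Report how often each mode occurs and its slope.

Other groups' results are mixed, even for sharp probes, so run these checks on both designs.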